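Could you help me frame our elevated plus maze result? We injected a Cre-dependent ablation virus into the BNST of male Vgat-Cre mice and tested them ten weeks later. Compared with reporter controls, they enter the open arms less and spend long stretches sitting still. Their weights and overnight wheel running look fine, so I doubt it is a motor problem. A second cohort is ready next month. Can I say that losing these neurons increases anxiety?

Mice lacking BNST GABAergic neurons can become epileptic within one to two months, so that stillness may be a seizure or its aftermath. Unfamiliar places seem to trigger attacks, though this is unquantified, and normal wheel running cannot exclude them.

Record synchronized video and EEG in both groups of your next cohort, covering several days at home, the transfer and, above all, the maze itself. Match pauses to the trace, report seizure incidence, and score behavior with and without seizures and their EEG-defined recovery periods. Even a surviving difference could reflect epilepsy. For now, report an ablation effect that seizures might explain.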